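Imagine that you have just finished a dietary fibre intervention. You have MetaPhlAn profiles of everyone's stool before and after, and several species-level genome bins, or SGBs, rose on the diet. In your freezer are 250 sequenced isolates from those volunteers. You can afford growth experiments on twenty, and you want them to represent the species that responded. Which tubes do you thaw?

Your choice depends on knowing which row of the table belongs to which tube. Most of you would find each isolate's nearest reference by average nucleotide identity, or ANI. But those rows were made by detecting marker genes, and the two approaches can name the same organism differently, even with one database release. Usually they agree. When they don't, every isolate in a bin can be affected, so your best responder might seem never to have been cultured.

So let the profiler name your isolates. With only 250, test them all, including the excellent ANI matches. Simulate reads from each genome separately, at about tenfold coverage and your stool read length. Run MetaPhlAn with exactly the version, database and settings you used before, and expect one dominant SGB.

Now cross-tabulate the labels. Where a bin consistently gets another name, adopt it. Where it splits, decide isolate by isolate. Genomes that missed the ANI cutoff take their profiler label too, and those with neither label drop out.

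This doesn't settle whose taxonomy is right, but it does tell you which tubes match your responders.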